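A biochemist fishing out protein pairs on resin beads naturally assumes that an added inhibitor stays in solution. Some inhibitors, known as molecular tweezers, cling to the resin instead, and the screen favours whichever clings least. Any extensive surface that grips candidates unequally can end up deciding their order.

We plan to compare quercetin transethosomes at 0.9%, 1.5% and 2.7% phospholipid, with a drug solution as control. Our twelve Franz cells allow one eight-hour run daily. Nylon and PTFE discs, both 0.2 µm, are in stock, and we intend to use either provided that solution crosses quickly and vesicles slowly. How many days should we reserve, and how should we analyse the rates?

The schedule depends on a shared solid treating every candidate alike. Our disc stands where the resin does, and our formulations are the competing compounds. Despite matching PTFE on solution rate, nylon can demote the richest formulation from first to last, probably through vesicle adhesion. It would pass our criterion by creating the desired gap. The biochemist can abandon beads, but a Franz cell needs a membrane, so allow time to choose one.

1. Reserve four run days for four donors, two membranes and six replicates, balanced across days. Keep the 2.7% formulation whatever else is cut.
2. Presoak discs for an hour in the 50% ethanol receptor medium.
3. Afterwards, cut up each disc, sonicate in ethanol for 15 minutes and assay retained drug.
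4. Fit rates and lags against square-root time. Calculate each donor's between-membrane rate ratio with a confidence interval. Ratios that vary with composition reveal interference.
5. Exclude a membrane with slower release, longer lag and greater retention, and rank formulations on the other.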